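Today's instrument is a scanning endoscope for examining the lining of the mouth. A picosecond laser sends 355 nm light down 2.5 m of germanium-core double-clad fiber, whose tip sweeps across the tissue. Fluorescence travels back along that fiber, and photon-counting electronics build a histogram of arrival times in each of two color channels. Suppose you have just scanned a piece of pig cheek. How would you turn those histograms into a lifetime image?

You might average all the arrival times, but some of those photons came from the fiber, which emits the same colors as tissue. Filters cannot sort them out.

Now, where does the fiber glow? If you illuminate the cladding, it glows mainly at the launch end. The likely explanation is that ultraviolet light entering the core is quickly absorbed, while cladding light hardly overlaps the core. You therefore get an early burst, a lull, and then the tissue pulse. Their spacing is Δt = 2nL/c, with group index n, fiber length L and speed of light c. That is about 10 ns per meter. Around 1.6 m can be enough, and our fiber gives 25 ns. Leave in a burst containing a tenth of your photons, and your answer drops by roughly 2.5 ns.

So first, align into the inner cladding, keeping light out of the core as far as possible. Second, make sure the fiber is long enough for the burst to die away. Third, record saline and then something fluorescent. The late pulse found only with the sample is your signal. Fourth, open a time gate in the lull, preserving the entire rising edge and five to seven lifetimes of decay, and subtract the constant baseline. Fifth, calculate τ = ΣtI(t)/ΣI(t) − t₀ within that gate, where I is the count at time t. Here t₀ is the instrument response centroid, including transit. Find it for each channel by subtracting a known dye's lifetime from its gated centroid. Each pixel now has an intensity-weighted mean lifetime.

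Experience with this rests on one instrument, so test yours. Saline should be flat inside the gate, the burst must not overload the counter, and changing the working distance should leave the lifetime unchanged. Then measure an independent standard. If the blank is still decaying, add fiber or subtract the blank. Short fibers and slow detectors can defeat the gate, as can fluorescent glue or sheathing at the tip, whose light arrives with the tissue's.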